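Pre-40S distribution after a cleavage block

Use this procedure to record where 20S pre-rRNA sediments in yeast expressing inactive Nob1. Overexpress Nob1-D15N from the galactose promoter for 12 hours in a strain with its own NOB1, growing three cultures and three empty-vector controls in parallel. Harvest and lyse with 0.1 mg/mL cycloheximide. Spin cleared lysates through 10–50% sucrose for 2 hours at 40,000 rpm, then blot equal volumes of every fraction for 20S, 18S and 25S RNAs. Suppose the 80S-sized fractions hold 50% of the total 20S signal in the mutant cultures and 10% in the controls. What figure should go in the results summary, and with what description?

Each percentage is the 20S signal in the 80S-sized fractions divided by the 20S signal across the same gradient. Because equal volumes of every fraction are blotted, this measures distribution directly. The mutant will probably contain more 20S overall, but that does not itself inflate a share calculated within each gradient, provided the signals are unsaturated. The 18S and 25S profiles locate the 40S, 60S and 80S regions.

The strain's own Nob1 might seem to undermine the block. However, the overexpressed inactive protein competes with it for pre-40S particles, and 12 hours of induction allows stalled precursors to accumulate. Any remaining cleavage would tend to reduce the difference from the control. Cycloheximide treatment and centrifugation are shared by both groups, so the comparison stands.

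The shift is therefore from 10% to 50%, which is 40 percentage points or a fivefold increase in share. It is consistent with uncleaved pre-40S particles joining 60S subunits, and "80S-sized" is the appropriate term for what sedimentation measures.

Give the means with the standard deviation of the three cultures in each group, and enter the following in the summary: "After 12 hours of Nob1-D15N overexpression, 50% of total 20S pre-rRNA sedimented in 80S-sized fractions, compared with 10% in empty-vector controls, a fivefold increase in the proportion found in this region."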